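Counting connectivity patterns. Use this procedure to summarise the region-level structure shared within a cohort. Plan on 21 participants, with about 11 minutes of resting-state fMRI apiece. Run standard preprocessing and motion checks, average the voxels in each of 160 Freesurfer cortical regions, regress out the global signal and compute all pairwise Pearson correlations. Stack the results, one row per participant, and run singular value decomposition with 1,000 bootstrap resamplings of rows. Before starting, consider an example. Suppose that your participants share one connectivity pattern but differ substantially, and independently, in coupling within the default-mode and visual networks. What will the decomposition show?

Each participant's row is approximately the shared pattern, plus a personal amount of a default-mode pattern, plus a personal amount of a visual pattern, plus noise. Since the rows are not centred, the shared pattern supplies the largest singular value. The two personal amounts vary independently, so each needs a further dimension.

Might preprocessing erase those differences? Regional averaging loses detail within a region, but both networks span many of the 160 regions, so their coupling survives and is measured with less noise. Global signal regression removes one time course per person. It shifts and somewhat reshapes the correlations, but it would not cancel substantial, independent variation in two separate networks.

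Expect one dominant dimension resembling the group average, followed by two smaller ones that stand above the noise tail and load mainly on default-mode and visual connections. If those two are similar in size, they may mix or swap across resamplings while spanning the same plane. The decomposition will show about three patterns, one shared and two describing individual differences.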